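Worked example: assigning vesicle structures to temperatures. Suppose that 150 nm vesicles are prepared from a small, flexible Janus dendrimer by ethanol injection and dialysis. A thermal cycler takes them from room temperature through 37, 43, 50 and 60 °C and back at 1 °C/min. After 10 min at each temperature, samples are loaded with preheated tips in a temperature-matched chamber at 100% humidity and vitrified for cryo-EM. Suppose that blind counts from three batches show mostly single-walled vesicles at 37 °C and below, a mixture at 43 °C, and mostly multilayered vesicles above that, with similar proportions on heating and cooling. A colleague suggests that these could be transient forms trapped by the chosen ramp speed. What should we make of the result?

The result supports a reversible, temperature-dependent change from mostly single-walled vesicles at 37 °C and below to mostly multilayered vesicles at 50 and 60 °C, with the transition around 43 °C. Trapping by the ramp is an unlikely explanation.

The colleague's suggestion is reasonable in principle, because rearranging membranes can be slow. To judge it, ask what it predicts. If the vesicles rearranged more slowly than the temperature changed, each sample would retain some of the structure it had earlier. On heating, single-walled vesicles would persist to higher temperatures. On cooling, multilayered vesicles would persist to lower temperatures, or never disappear. Counts at the same temperature would then depend on the direction of approach.

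Instead, the proportions are similar in both directions. The 43 °C samples are the most informative, since one comes from a mostly single-walled population and the other from a mostly multilayered one, yet they reach about the same mixture. The approach takes 6 or 7 min from the neighbouring temperature and is followed by a 10 min hold, so the population evidently loses the memory of its starting state within that time. This is plausible for a small, flexible dendrimer, which can rearrange much more readily than a long, entangled polymer. A much faster ramp without holds might trap structures, but a slower one should give essentially the same assignments.

The sampling supports this reading too. Preheated tips and a temperature-matched, humid chamber limit cooling and evaporation before freezing, and vitrification is far faster than whole vesicles can reorganise. Blind counts across three batches make selective scoring or one unusual preparation unlikely.

We can therefore assign the structures to their temperatures as observed, state the ramp and hold times, and answer the colleague by plotting the heating and cooling counts together.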